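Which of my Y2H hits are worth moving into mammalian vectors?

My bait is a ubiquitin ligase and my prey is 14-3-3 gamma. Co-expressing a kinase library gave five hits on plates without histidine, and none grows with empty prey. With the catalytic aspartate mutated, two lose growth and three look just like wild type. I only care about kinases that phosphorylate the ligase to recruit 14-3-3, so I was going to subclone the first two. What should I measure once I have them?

Subclone all five, along with their dead versions, provided they repeat. Your prey binds lots of kinases, so some hits may act as a connector between it and the ligase. A connector can also phosphorylate the ligase, and you would never see that on plates if connecting already gives full growth. For your three, phosphorylation is simply unresolved.

For each hit, transfect the ligase with wild-type kinase, dead kinase or empty vector, and blot to confirm similar expression. Immunoprecipitate the ligase and calculate phosphoprotein stain over total protein. From equivalent lysates, do a pulldown with immobilized recombinant 14-3-3 gamma and calculate bound ligase over input. Keep any kinase whose wild type pushes both numbers past both controls by more than your replicate spread. A flat stain only means "not detected", since one extra phosphate can get lost among many.

Your plates are still useful for ranking. Among the keepers, start functional work with those that needed activity in yeast and do not co-immunoprecipitate with 14-3-3, since they are easiest to interpret.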